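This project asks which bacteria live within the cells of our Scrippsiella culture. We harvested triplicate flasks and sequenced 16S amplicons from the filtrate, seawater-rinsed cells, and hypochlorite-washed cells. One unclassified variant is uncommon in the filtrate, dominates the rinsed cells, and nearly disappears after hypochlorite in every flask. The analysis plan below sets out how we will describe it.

Most analysts would first label this variant a surface dweller. However, an intracellular bacterium can slip from about one read in three to fewer than one in twenty, possibly because bleach damages internal DNA or removes an abundant extracellular stage. Both effects would repeat across flasks. We will therefore report both percentages and describe the variant as closely associated, with its location unresolved. Evidence for this behavior is limited, and surface bacteria decline too, so we will determine location by taxon-specific fluorescence in situ hybridization, using an antisense control and orthogonal confocal views.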